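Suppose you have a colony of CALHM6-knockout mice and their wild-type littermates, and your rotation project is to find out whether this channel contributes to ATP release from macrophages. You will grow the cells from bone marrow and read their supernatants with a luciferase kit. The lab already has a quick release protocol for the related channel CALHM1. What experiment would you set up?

You may be tempted by the CALHM1 protocol, which briefly removes extracellular calcium. That works for CALHM1, but it reveals no release that depends on mouse CALHM6, even after interferon-gamma has induced the protein. The reason is not established. Your genotypes would look alike, and you would dismiss a real contribution.

So stimulate the cells and give ATP time to build up. Plate resting macrophages at 150,000 per well in 48-well plates, in ordinary calcium-containing medium. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. That last compound slows ATP breakdown, and control wells of both genotypes receive it alone. Leave the medium on for three hours, then assay it against nanomolar standards made in the same medium.

Now subtract the knockout's rise from the wild type's. Expect wild-type ATP to roughly double from about 10 nM, with some three quarters of the rise requiring CALHM6. Compare LDH too, because unequal lysis would imitate this result. For your rotation, start with the three-hour stimulation.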